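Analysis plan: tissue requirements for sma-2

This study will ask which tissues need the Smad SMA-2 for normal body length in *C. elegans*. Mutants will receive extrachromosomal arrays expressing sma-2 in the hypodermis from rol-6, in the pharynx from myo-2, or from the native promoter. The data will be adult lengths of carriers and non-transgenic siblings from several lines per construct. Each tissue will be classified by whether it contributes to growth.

The hypodermal classification rests on a single collagen promoter. With the related Smad gene sma-3, rol-6 arrays can fail alone yet strengthen rescue by pharyngeal constructs. That pattern is not established for sma-2, and even the sma-3 results vary across laboratories, so we will check for it directly.

We will add elt-3p::gfp::sma-2 as our first-choice hypodermal construct and use the same cassette, dose and marker for the rol-6 and native versions in a null background. Animals raised at 20°C will be measured 96 and 120 hours after egg laying. For each healthy line, rescue will be mean carrier length divided by mean sibling length, with 120 hours as the primary endpoint. Differences will identify usable drivers but will not be read as evidence of a mechanism.

Failure of the native control will trigger rebuilding of the cassette or array. A rol-6 construct that rescues in several lines will be retained. Otherwise, we will use elt-3 if it rescues, and will compare myo-2 plus marg-1 constructs with and without the rol-6 construct before making any negative call on the hypodermis.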